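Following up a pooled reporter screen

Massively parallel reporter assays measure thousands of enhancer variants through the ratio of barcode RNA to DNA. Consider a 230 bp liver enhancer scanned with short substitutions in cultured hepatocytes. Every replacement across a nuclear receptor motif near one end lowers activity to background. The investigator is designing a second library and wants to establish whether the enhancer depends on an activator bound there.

The most valuable addition is an enhancer lacking that whole region. More substitutions cannot settle the matter, since each might leave a damaged protein complex that shuts down otherwise sufficient sequence.

Synthesize two nested truncations extending past the motif, and retain the wild type and two complete, spacing-preserving substitutions. Add inversions of roughly 50–80 bp around the site, in mutant and unmutated versions, using two sets of breakpoints. Compare all RNA-to-DNA ratios with the wild type.

Low activity from both substitutions and truncations supports activating input, though the cuts remove other sites too. An active truncation shows that the remainder can manage without it. In that case, recovery in the inverted mutant favors local disruption, as long as the unmutated inversion is active.

A tolerated cut may also have removed an activator and its opposing repressor. Before rejecting activation, particularly when inversion fails to rescue, mutate adjacent sites singly and together with the original substitution. Raised or recovered activity suggests repression.

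How often local disruption occurs is unknown, and loosely organized enhancers may escape it. Long-range function must be tested at the native locus.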